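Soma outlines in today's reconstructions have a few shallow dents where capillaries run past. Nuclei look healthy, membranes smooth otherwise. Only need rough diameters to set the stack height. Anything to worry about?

No, that sounds normal. Capillaries run right against cell bodies and often leave shallow impressions, and healthy nuclei with otherwise smooth membranes give you no reason to suspect damage. The dents won't matter for rough diameters.

Measure across the overall outline, ignoring the dents, on a handful of the larger cells. Take the biggest diameter and add 2 to 3 µm above and below, so a 20 µm soma would need a stack of about 25 µm. Somata can be deeper or shallower than they are wide, so focus through the first one or two to check that the top and bottom are both inside the range, then carry on.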